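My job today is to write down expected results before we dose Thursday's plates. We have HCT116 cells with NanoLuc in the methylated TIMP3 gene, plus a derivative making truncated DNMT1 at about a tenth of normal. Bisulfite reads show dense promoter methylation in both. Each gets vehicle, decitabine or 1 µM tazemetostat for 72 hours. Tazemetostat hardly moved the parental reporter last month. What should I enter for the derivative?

Copying the parental answer is tempting, since the methylation matches. But that only tells me the residual enzyme can maintain methyl marks. DNMT1 also helps bring in EZH2, HDAC1/2 and LSD1, and so little truncated protein may fail at that. Entering "no change" could leave me an order of magnitude low.

I need two columns. For tazemetostat in the derivative, I'll put roughly tenfold or more under expression and "unchanged" under methylation. For decitabine, I'll put much stronger induction, possibly a hundredfold or beyond, with methylation falling. The parent should show little with tazemetostat and severalfold with decitabine. Every ratio will be treated signal over vehicle signal from the same line.

These are loose estimates, drawn from a single allele and background, and TIMP3 may differ. I'll add a dose series and save DNA for bisulfite sequencing. If tazemetostat turns on a promoter that stays methylated, I'll use ChIP to look for greater H3K27me3 loss in the derivative. Lost scaffolding stays a hypothesis, which adding back full-length DNMT1 could test.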